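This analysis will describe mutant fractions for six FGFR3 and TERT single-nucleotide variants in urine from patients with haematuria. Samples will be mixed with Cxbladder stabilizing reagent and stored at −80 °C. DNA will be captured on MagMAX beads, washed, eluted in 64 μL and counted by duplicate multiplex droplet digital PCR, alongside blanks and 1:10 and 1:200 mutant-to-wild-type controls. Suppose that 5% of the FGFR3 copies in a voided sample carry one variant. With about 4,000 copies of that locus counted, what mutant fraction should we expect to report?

The fraction would shift if the beads recovered mutant and wild-type DNA unequally. However, capture depends on the DNA backbone and fragment length, and a single base substitution changes neither appreciably. Tumour DNA could be more fragmented than normal DNA, but turning 5% into 4% would require about 20% poorer recovery across all amplifiable mutant copies. Nothing here suggests such a difference in stabilised urine. Ordinary losses during binding, washing and elution remove both alleles in proportion.

Counting noise is also modest. Among 4,000 copies you expect 200 mutant copies, with a standard deviation of about 14, or 0.35 percentage points. A few misclassified droplets would barely move that figure, and your blanks and 1:200 control would reveal a background large enough to matter. Your two controls also bracket the expected value.

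You should expect to report about 5%, calculated as mutant divided by mutant plus wild-type copies after Poisson correction. That is roughly 200 mutant and 3,800 wild-type copies, with a 95% sampling range of about 4.3% to 5.7%.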